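If you record from two neurons, get beautiful traces and see no response, you naturally assume they aren't connected. But in rat hippocampal slices, pipettes can find far fewer connections than optical recording does. Possibly the ATP and GTP they spill on approach suppress transmission before you begin.

Now take autophagy, the cell's recycling system. To measure its turnover you block degradation with bafilomycin. That drug also lifts an upstream starting signal in fed cells, probably by oxidative stress, so if those cells are your reference, you can underestimate what starvation does.

Both procedures may disturb their subjects, and repeating them would not reveal it. Keep that in mind for this problem.

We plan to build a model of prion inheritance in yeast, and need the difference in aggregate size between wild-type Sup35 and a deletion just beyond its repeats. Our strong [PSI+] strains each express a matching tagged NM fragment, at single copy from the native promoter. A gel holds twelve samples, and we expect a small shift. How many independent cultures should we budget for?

Before you calculate, notice that every culture has the measuring tool inside the material being measured. If the tool moves the answer, more samples just give you a more precise wrong answer. NM is our spilled solution, and the tagged wild type is our drugged reference. The analogy won't tell you the direction, but for this deletion we know it: the aggregates should be slightly larger, and NM removes the difference. Your model would confidently receive a zero.

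So spend the first gel on the strains. A tagged fragment can erase a mutation's effect despite one copy, native control and matching sequence. Run fragment-free wild type and mutant at matched protein levels, and use that pair's shift and scatter to set your replicate number. If you must have a tag, put it between M and C in matching full-length protein, and verify that it keeps the untagged shift before scaling up.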